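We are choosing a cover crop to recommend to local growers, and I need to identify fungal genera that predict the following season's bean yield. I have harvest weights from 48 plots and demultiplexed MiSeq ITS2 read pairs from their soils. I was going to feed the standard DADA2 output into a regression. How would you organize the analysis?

Secure the abundance table first, because a regression cannot find a genus that processing has deleted. Some taxa suffer a steep quality decline in mid-read, and ordinary filtering and merging can eliminate them however plentiful they are.

After removing primers and read-through, give every plot's reads a paired-end Trimmomatic pass using SLIDINGWINDOW:5:20. Send pairs with both mates remaining into DADA2 without fixed-length truncation. Nobody knows how widespread the effect is, so also build the table without that pass. Check which genera return and whether long amplicons drop out, then fit your yield model.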